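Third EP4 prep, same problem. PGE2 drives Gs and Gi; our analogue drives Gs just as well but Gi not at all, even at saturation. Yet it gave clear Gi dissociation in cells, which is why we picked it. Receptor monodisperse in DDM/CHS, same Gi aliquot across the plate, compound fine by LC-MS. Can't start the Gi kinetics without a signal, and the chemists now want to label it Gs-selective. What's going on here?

Most likely the detergent is hiding the Gi coupling. Even with CHS, a receptor in micelles can lose one G protein response with one ligand while its other responses stay intact, so your PGE2 and Gs controls don't rule this out. The mechanism is uncertain. Micelles may shift the balance of active states, and they lack the lipid surface that helps Gi engage. EP4 also couples less efficiently to Gi than to Gs, so a partial agonist could fall below detection, yet still look convincing in cells with receptor reserve. I'd hold off on calling it Gs-selective, though it may yet be Gs-biased. A fourth identical prep won't settle it.

- To test the environment, reconstitute some of the same prep into nanodiscs or liposomes, starting with 3:2 POPC:POPG, with or without about 10% cholesterol. Bicelles are another option, starting at 12% DMPC:CHAPSO (2.8:1). Run both agonists against Gs and Gi, comparing each with its ligand-free baseline in the same lipid. Use myristoylated Gαi and prenylated Gβγ, since the anchors matter in a bilayer. A quicker check is to run both agonists on EP4 membranes with your Gi added, alongside receptor-free membranes. Recovery there points to the detergent.

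- Your assay may also be burying a small response under Gi's fast basal exchange. Raise the receptor three- to fivefold, titrate GDP from about 0.1 to 10 µM, and compare initial rates. As a sensitivity check, dilute the receptor with PGE2 present. If a fifth as much gives no signal, you could be missing an analogue with 20% of its activity.

- The cells may have reported something different. Check that the sensor used the same Gi/o subtype as your prep, and match it if not. Confirm that the response disappears with an EP4 antagonist and is absent without EP4, because a PGE2 analogue could also activate Gi-coupled EP3.

Today, I'd titrate the analogue into a Gi reaction with PGE2 near its EC80. Inhibition down to basal confirms that it occupies the receptor with very little Gi efficacy in DDM/CHS, but can't tell you what it does in a bilayer. Then try the membranes before committing protein to nanodiscs.

If a bilayer restores the signal, the loss depends on the environment, so run both the Gs and Gi kinetics there. If it doesn't, and the cell response is EP4-dependent, measure the kinetics by BRET in cells. For now, the chemists can say "Activates Gi in cells. Activates Gs but not detectably Gi in DDM/CHS, which may reflect the missing bilayer and needs testing in lipid."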